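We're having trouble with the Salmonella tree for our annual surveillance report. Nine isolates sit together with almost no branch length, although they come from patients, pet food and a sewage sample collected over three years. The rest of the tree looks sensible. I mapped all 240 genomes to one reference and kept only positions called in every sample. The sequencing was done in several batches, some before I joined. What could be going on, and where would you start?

My first suspicion is that your filtering has hidden the differences between them. I'd start by remapping just those nine to a close reference and counting pairwise SNPs, while checking their batch history. The possibilities are:

1. The shared core is too small. A few poor or divergent genomes remove positions for everyone, which flattens close relatives first. If the nine separate on reanalysis, drop the poor genomes and rebuild with sites called in at least 95% of samples.

2. They are a control strain or one duplicated sample. Compare them with your lab's controls, especially ATCC 14028 and LT2, and look for shared culture dates, runs or read files. Check for mixed base calls, and make sure missing calls weren't filled with reference bases. If anything is suspicious, resequence from the earliest stocks, although this won't reveal contamination during the original culture.

3. The cluster is real. Contaminated pet food can cause cases for years, with very few SNPs between isolates, and sewage fits that picture. Independent isolation in different labs would support this, as would close matches in NCBI Pathogen Detection or EnteroBase.

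If they remain within about five SNPs with no laboratory link, tell your epidemiologists promptly so they can check pet exposure and brands. Keep them in the report, marked as under investigation, even if they match a control. Near-identical descendants of 14028 also occur in unrelated patients, animals and water, so that match alone would prove neither contamination nor a shared source.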